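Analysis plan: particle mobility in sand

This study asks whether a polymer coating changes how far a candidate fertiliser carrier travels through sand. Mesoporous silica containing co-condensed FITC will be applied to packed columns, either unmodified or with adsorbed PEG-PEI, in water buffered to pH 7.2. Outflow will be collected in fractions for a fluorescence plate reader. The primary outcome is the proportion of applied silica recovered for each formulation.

All fractions will be quantified after alkaline dissolution, against standards made from the suspension fed to that column. Standards and blanks will be prepared in particle-free column outflow. Every tube will receive NaOH to a final 1 M, rock overnight and be read at excitation and emission wavelengths of 490 and 520 nm. Concentration will be (signal − blank)/slope, and recovery will be the sum of concentration times fraction volume, divided by the mass applied.

Direct readings on a common curve are unsuitable because adsorbed PEG-PEI can leave particles roughly 5 to 20 times less fluorescent in neutral buffer, contrary to what their positive charge suggests. The missing light would be misreported as retention in the sand. Dissolution puts the dye from both materials in equivalent conditions.

That range has little supporting evidence and may differ in this water. We will therefore report the coated-to-bare ratio of blank-corrected signals, at equal silica concentration and fixed gain, before and after dissolution. Coating supernatants will be checked for dye. Because digests measure total label, trace signals alone will not establish particle breakthrough.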